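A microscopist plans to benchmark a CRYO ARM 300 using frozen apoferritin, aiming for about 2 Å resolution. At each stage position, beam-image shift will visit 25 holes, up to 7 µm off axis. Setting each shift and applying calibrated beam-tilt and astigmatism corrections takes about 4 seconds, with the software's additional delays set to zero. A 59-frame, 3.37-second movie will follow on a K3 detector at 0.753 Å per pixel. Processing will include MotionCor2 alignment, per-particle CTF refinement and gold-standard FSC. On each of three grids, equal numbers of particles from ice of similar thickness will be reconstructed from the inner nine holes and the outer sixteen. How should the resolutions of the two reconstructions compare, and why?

The outer holes will give a worse map only if larger shifts leave appreciable extra motion or aberration, since particle numbers and ice thickness are matched.

With added delays set to zero, the deflectors might still be relaxing during exposure. However, setting the shift and corrections already takes about 4 seconds, whereas deflectors generally settle in a fraction of a second. Each frame lasts about 57 milliseconds, so smearing it by 1 Å would require drift near 18 Å per second. A slow tail of a few ångströms per second would contribute only about 0.1 to 0.2 Å per frame, and MotionCor2 would remove the displacement between frames. Settling is therefore unlikely to matter.

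Off-axis coma is the other candidate. Assuming a spherical aberration of about 2.7 mm, a beam tilt of 0.1 mrad produces a maximum phase error of roughly 0.8 radians at 2 Å. An uncorrected 7 µm shift could introduce several times that tilt, but the calibrated compensation removes the dominant linear term. A plausible residual of a few hundredths of a milliradian costs only a few percent of the amplitude. Per-particle CTF refinement handles remaining defocus and astigmatism differences, and beam tilt can be refined by hole position if needed.

The two reconstructions should therefore reach essentially the same resolution, near 2 Å given enough particles and comfortably within the 1.51 Å Nyquist limit. Any penalty for the outer sixteen holes should be roughly 0.1 Å or less, because the optics have time to settle and the shift-induced aberrations are compensated.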